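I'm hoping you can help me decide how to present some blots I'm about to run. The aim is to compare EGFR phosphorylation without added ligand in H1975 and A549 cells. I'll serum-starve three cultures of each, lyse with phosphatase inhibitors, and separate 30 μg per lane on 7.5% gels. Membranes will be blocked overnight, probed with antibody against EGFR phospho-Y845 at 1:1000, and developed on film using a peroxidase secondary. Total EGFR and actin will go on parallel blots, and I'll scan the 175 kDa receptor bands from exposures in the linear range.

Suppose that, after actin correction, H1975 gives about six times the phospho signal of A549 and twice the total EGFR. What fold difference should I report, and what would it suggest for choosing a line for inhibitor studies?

Report about threefold higher Y845 phosphorylation per unit of EGFR in H1975, since six divided by two is three. Show the sixfold phospho signal and twofold total receptor alongside it, calculating the ratio for each culture and giving the spread.

Phospho-antibodies can bind other proteins, but to undo this result, one would have to run at 175 kDa and supply much of the signal there. Bands elsewhere don't enter your measurement. You are scanning at the position of the total EGFR band, and the difference is what these lines should give: H1975 carries activating L858R with T790M, so its receptor signals without ligand, whereas A549 has wild-type EGFR. Cross-reactivity is an unlikely explanation.

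The threefold figure holds, and H1975 is the better line for studying inhibition of ligand-independent EGFR activity. Use an inhibitor active against T790M, such as osimertinib, because H1975 resists gefitinib and erlotinib. A549, which is KRAS-mutant and depends little on EGFR, makes a useful comparison line.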